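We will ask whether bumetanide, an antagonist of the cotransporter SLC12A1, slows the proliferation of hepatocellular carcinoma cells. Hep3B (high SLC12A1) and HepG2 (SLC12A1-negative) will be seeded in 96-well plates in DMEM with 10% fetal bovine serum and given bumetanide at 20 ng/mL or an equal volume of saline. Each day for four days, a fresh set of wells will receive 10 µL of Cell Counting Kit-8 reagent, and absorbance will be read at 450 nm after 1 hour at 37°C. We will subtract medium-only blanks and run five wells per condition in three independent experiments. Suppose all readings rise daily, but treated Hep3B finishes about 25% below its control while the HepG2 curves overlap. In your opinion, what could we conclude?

Cell Counting Kit-8 reports cellular reduction of a tetrazolium dye, which ordinarily tracks viable cell number. Fresh wells each day avoid cumulative reagent exposure, and the blanks remove medium background. Since all readings rise, treated Hep3B cultures are still expanding, but they gain less than their controls.

Could bumetanide simply be interfering with the dye or poisoning metabolism generally? The dose is only about 55 nM, at which nonspecific toxicity is unlikely, and either effect should also lower the HepG2 readings. Their overlapping curves argue against both. A modest response is also reasonable at a concentration likely to inhibit the transporter only partly.

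Provided the gap holds across the three independent experiments, we could conclude that bumetanide modestly slows the growth of Hep3B, leaving roughly a quarter less viable cell signal by day four, with no detectable effect on HepG2. That pattern supports a role for SLC12A1 in proliferation, although a comparison of two different lines does not by itself prove the target.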